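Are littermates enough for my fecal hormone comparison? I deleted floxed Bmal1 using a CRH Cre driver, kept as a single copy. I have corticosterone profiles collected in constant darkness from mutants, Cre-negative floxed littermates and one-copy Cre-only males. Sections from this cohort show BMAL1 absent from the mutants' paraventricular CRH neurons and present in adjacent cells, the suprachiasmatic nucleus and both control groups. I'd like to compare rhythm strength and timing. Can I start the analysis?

A hormone profile tests a cell's clock only if the clock protein has actually gone from that cell. With Crh-IRES-Cre and floxed Bmal1, one Cre copy can leave the protein in paraventricular CRH neurons, producing misleadingly normal rhythms. That is when you breed two-copy knockouts and add homozygous Cre-only controls. Experience varies among labs, so each driver and allele pair should be checked by staining.

Your sections are that check. BMAL1 is missing from the target neurons in this very cohort, so go ahead with your single-copy animals. Another generation would cost time and introduce a second modified allele for no benefit. Your Cre-only group already matches the mutants' Cre dose.

Calculate each animal's daily amplitude by dividing its average over circadian times 10–18 by its average over 22–6, taking 12 as subjective dusk. Compare genotypes with the mouse as the experimental unit, and run a Rayleigh test on peak times. Describe the result as an effect of deletion in CRH cells, since the driver also acts outside the paraventricular nucleus.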